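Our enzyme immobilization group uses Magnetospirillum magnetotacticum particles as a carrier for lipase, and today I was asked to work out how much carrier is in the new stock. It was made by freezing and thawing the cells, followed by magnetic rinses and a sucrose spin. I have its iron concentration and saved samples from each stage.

I doubt that thawing opened every cell. Survivors can pass through both cleanup steps, carrying iron that offers my lipase no particle surface, and perhaps only 25–45% of it is even magnetite. By calculation, 90% lysis could make me overestimate the carrier by roughly 25–45%, so a badly opened batch would look generous.

I will count DNA-stained cells from before and after freezing, and scan the stock widely by electron microscopy. If cells remain, I will sonicate it cold, purify it again, and use a fresh iron reading.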